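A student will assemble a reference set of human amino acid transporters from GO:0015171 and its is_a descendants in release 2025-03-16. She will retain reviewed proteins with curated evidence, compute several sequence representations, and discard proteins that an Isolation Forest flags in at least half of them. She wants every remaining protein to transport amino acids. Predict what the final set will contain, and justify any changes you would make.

Model answer: Membership is deduced through links between categories, yet both filters examine individual proteins. When a link is false, the evidence for each protein can still be perfectly good. The error also admits related proteins together, and a group whose members resemble one another may not register as unusual.

The set will therefore start with true carriers plus ionotropic glutamate receptors, which pass the evidence filter. Humans have 18 genes in this family, so contamination could plausibly reach 10–20%, although that is only an estimate. The receptors may form their own cluster and escape the Isolation Forest, while an unusual but real transporter may be discarded. She cannot expect a pure set.

The correction belongs in the ontology, whose is_a links can be wrong. This release treats glutamate-gated ion channels (GO:0004970) as amino acid transporters, although the glutamate binds without passing through. She should read every contributing term's definition, and trace any that doesn't imply transport back to the root. Her allowed terms should be GO:0015171 and its descendants, minus GO:0004970, any other faulty term, and their descendants. She should collect direct annotations to those terms, retaining proteins with independent, valid support. Outlier flags should prompt inspection, and a table of families should confirm that receptors are out and known carriers are in.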